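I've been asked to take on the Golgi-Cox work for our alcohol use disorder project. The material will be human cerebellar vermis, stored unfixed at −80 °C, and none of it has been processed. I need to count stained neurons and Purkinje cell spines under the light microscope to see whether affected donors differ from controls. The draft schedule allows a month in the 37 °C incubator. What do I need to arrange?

Unfixed human cerebellum coming out of a freezer is the detail that matters, because it stains poorly when warm. At 37 °C I would get hardly any spines, however convincing a few long dendrites looked. Even a month on the bench would show only about a quarter of the neurons that staining near 0 °C does. Cold shortens the maximum visible reach by around 30% against the incubator, but I'm counting cells and spines. I'll keep 3 mm slabs in Golgi-Cox in a dark ice-water bath for 30 days, changing the solution on days 1, 8, 15, 22 and 28.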